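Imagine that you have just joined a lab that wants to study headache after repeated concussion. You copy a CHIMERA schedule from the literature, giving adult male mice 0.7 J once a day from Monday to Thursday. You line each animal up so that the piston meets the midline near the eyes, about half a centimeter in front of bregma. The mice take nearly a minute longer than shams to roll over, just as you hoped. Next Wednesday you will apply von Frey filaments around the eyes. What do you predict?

Most of you will say that the thresholds fall. The dose is right, the mice were knocked out, and you even hit close to the skin being tested. Yet the better prediction is that they will look much like shams.

Think about what rolling over tells you. It marks the return of consciousness, and an animal can lose consciousness without measurable sensitization of its trigeminal system. A hit over bregma and a hit half a centimeter forward delay righting about equally, but the clear allodynia goes with bregma. Why? Perhaps it is the nearby innervated sutures and vessels, or perhaps the head moves differently. Those explanations remain untested.

So if you want the headache phenotype, your first job is to hit bregma. Position the head by external landmarks, put ink on the piston, and look at where it lands. When you borrow an expected effect from a paper, make sure that its site matches yours.

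Next, pilot your rig with shams, a bregma group and any other site you are considering, holding impact energy equal. Write this down: threshold = sham mean + site effect. Estimate the difference between the sites with its own confidence interval, and calculate your main sample size for the site you choose.

Then seek confirmation. Score grimacing about five days after the last impact, and measure the injury marker Egr1 in the trigeminal ganglion at about seven. Don't settle for brain Gfap, Aif1 or Cd68, because glia respond to forward hits too. And should you get slow righting with unchanged thresholds, check placement against a bregma positive control before you turn up the pressure or blame the tester.

Keep in mind that this rests on limited evidence. We have no sharp cutoff in millimeters, and forward hits could cause spontaneous pain or subtle, earlier or later sensitivity. For females, other energies or other devices, run the comparison yourselves.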